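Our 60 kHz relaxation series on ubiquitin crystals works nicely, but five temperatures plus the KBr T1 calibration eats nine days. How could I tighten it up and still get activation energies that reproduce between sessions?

I'd cut to three temperatures over the same span and sample fewer delays, which should take about four days.

1. Keep both extremes, since they determine the slope. This assumes your existing plots are straight, so keep five temperatures for curved ones.
2. Use five interleaved delays, reaching about 1.5 times the typical decay time, plus one duplicate.
3. Replace routine KBr runs with the water shift against internal DSS (about 0.01 ppm/K), checked before and after each block. It takes seconds and reports the actual sample temperature. KBr T1 is insensitive near room temperature and can reproducibly misjudge spans, though not on every setup. Compare it once with water and the bromine shift before pooling old and new series.
4. Keep gas flows fixed and recalibrate the spin-lock field at each temperature if measuring R1ρ.
5. Finish with a short repeat of the first temperature to catch dehydration.

Fit against measured temperatures, because a 2 K error in a 30 K span shifts activation energies by about 7%.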